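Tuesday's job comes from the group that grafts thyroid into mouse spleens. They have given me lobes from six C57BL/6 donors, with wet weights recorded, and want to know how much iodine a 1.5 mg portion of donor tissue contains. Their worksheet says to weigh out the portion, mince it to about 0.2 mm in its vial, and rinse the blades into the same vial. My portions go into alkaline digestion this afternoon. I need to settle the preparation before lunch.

That mincing size makes me pause, because I would avoid it for tissue meant to live in a spleen. There, 0.2 mm pieces tend to disappear, probably because so many follicles and capillaries lie near a cut face. Blood flow returns in about two days, so the shorter oxygen path buys little. For grafting I would cut to about 0.7 mm and use a 20G needle. I would also check sizes at equal mass in a pilot, since results vary between labs.

My portions, though, are being digested today. Nothing has to survive or connect to a blood supply, and rupturing a follicle does not change how much iodine is in the vial. Any colloid that leaks stays with the sample, because weighing comes first and the blade rinse goes back in. Small pieces will simply digest faster.

I will follow the worksheet as written: weigh, mince finely, rinse, and digest alongside a reagent blank. Then I will multiply the blank-corrected concentration by the final volume, divide by wet weight, and report iodine per 1.5 mg.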